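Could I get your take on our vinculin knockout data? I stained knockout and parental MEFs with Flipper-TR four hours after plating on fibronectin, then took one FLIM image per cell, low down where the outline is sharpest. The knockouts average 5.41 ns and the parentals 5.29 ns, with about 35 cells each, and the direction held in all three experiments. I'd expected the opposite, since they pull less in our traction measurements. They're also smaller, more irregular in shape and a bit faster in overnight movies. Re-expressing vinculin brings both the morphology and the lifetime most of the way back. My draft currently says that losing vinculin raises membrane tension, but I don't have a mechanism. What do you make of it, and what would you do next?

I believe the difference, but I suspect it reflects cell shape. In basal Flipper images on glass, the outer 1 to 2 µm reads longer even without protrusion, probably because it includes unattached membrane, which reads roughly 0.25 ns above attached membrane. Smaller, irregular cells have proportionally more rim. That could supply part of your 0.12 ns with no change at equivalent locations, and poorer attachment could add more. The rescue can't distinguish this, because it restores shape too.

Start with your existing images. Plot lifetime against distance from the edge in 0.5 to 1 µm bands, for each experiment. If the genotypes' curves overlap, the proportion of edge explains the result. If knockouts stay higher at matched distances beyond the rim, the membranes probably do differ. Compare slopes from about 3 to 10 µm too, since protrusion produces a long, roughly linear decline.

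Next, I'd plate all three lines on fibronectin circles small enough for the knockouts to fill, around 700 to 1,000 µm², and image basally and at mid-height. Without patterns, compare cells of similar area and add an overnight time point, since knockouts may still be spreading at four hours.

If a difference survives, pull tethers and check cholesterol, because Flipper reports lipid packing, which also depends on composition. Lower traction is no contradiction, as it measures force through adhesions, whereas protrusion can raise membrane tension in weakly contractile cells. Brief Arp2/3 inhibition with 100 µM CK-666 would test that.

For now, write that "vinculin loss increases mean basal Flipper-TR lifetime, alongside changes in cell shape."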